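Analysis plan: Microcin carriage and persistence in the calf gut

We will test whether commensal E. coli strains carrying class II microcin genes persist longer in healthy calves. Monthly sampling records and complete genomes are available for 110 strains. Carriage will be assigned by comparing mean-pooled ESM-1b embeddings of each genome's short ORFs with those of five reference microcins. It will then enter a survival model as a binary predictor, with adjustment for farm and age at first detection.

Embeddings are usually compared by cosine similarity, which can overlook a genuine microcin with every reference and so mislabel carriers, distorting the persistence estimate. We will instead order ORFs by ascending Manhattan distance, Σ|qᵢ − xᵢ|, between unnormalized reference and ORF vectors. Raw Euclidean distance is an alternative, but unit normalization would restore the cosine order. Because findings vary among laboratories, we will first verify that known microcins retrieve each other within the top five in whole genomes, excluding self-matches. No strain will be scored negative until that check passes.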